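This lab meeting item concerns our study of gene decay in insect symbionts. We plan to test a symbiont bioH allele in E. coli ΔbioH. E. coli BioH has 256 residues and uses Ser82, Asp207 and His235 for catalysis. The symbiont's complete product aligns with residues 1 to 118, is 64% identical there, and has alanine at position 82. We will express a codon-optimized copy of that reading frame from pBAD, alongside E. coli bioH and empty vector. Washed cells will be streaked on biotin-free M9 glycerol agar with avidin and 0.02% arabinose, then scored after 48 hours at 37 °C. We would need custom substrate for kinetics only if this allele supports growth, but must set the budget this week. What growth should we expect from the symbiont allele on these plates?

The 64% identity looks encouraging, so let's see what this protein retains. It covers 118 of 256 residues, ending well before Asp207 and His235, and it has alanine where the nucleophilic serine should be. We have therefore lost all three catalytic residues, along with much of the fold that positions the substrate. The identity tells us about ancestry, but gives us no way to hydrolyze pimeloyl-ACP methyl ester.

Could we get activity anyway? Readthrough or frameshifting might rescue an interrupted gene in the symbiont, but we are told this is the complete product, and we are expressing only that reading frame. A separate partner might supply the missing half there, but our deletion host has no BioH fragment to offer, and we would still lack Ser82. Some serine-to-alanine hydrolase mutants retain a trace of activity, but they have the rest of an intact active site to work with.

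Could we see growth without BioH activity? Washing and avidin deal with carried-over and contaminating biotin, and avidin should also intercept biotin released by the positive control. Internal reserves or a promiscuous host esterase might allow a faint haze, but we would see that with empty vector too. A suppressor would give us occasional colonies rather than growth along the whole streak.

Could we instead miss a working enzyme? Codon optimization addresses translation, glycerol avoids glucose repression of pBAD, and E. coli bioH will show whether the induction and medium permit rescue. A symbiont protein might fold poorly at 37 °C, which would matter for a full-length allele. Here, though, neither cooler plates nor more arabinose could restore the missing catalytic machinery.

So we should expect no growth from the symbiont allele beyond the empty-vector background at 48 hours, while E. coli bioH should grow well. Which defect does that prediction rest on? If the alanine at position 82 were the only change, we could not be sure. Cells need very little biotin, and we are inducing expression from a plasmid, so a trace of activity in an otherwise intact enzyme might be enough for growth. The truncation is what settles it. A product ending at residue 118 lacks 138 of the 256 residues, including the catalytic aspartate and histidine and much of the structure that holds the substrate. Making more protein helps only if each molecule has some activity, and this fragment has no active site to provide any.

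We can therefore be very confident of the negative prediction, and induction gives us no reason to change the design. The E. coli bioH streak will show that the plates permit rescue, and the empty vector will show how much haze to disregard. Let's run the plates as planned, with 0.02% arabinose and scoring at 48 hours, and leave the custom substrate out of this week's budget.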